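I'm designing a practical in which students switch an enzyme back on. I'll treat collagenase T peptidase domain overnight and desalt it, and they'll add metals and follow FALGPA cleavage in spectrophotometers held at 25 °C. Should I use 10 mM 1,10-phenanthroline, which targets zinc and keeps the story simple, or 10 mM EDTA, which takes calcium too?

A warming classroom won't skew the rates, given your thermostatted instruments. What matters more is that you need an inhibition you can undo, and you are weighing reagents by their specificity. Those are separate properties, because even a narrowly aimed reagent may leave a lasting change behind.

Phenanthroline can do so here, for reasons that aren't settled. About half the activity goes, and zinc, calcium or both fail to bring it back. Your students could see identical slopes and go home believing that metals don't matter.

Choose EDTA, from which this domain can recover when it gets both metals. Not every lab finds the same, so rehearse with both chelators and a mock before printing the handout. Strip at 4 °C and desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Have students add 10 µM ZnCl₂, 10 mM CaCl₂, both or neither, and wait 30 minutes in the cold. Describe the switch as going from slow to about four times faster, since the stripped enzyme will still work.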